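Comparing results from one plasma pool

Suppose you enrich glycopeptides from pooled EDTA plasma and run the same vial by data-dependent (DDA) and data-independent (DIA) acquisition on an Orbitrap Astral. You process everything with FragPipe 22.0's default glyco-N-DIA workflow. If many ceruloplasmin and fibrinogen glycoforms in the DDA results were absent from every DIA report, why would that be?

This workflow leaves nearly half of the DDA glycopeptide identifications out of the library, and the DIA search reports only library entries. Why it does so is unsettled: the export may accept only glycans listed in UniMod, or it may remove weak or redundant matches.

Look for your missing peptide-glycan pairs in the library, using matching confidence thresholds. Their absence there locates the loss at library building, without telling you its mechanism.

To improve coverage, bypass the library. Collect four DIA replicates at 30% normalized collision energy, stepping 3 Th windows from m/z 955 to 1655. Load them into Byonic 5.5.2 with a plasma protein database, and have it calculate up to two precursors per scan from MS1. Set precursor and fragment tolerances to 10 and 20 ppm. Keep hits that meet a 1% peptide false discovery rate in at least two replicates.

Expect around twice the unique matches per run. Byonic misses some 40% of library hits, so keep your original report too, and inspect the glycan-bearing Y ions and monoisotopic peaks of the glycoforms you need.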